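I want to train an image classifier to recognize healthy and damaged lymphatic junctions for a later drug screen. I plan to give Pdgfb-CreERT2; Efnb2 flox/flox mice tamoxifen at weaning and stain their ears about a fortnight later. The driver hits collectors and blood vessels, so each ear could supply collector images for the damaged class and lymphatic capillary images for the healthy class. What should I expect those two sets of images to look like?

The collector junctions should be disrupted, but I should expect the capillary buttons to look disorganized too. That happens in juvenile ear skin with this deletion, without any added challenge, although the driver normally spares capillaries. It is probably secondary to the collector damage. If I label those images healthy, I will teach the classifier to accept abnormal junctions, and the whole screen will inherit the mistake.

What I need most, then, is a healthy reference from separate animals. I will breed Cre-positive littermates without floxed Efnb2 and give them the same tamoxifen course. Both groups should carry R26-mTmG so that I can map recombination in the ear at my induction age.

Next I will stain both groups together for VE-cadherin and LYVE1. I can't select capillaries by LYVE1 alone, because mutant collectors gain it, so I will trace each one to its blind end. I will image matching regions, code the files and score the buttons without knowing the genotypes.

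Then I will set the scores against the reporter. Abnormal reporter-negative capillaries would point to an indirect effect without telling me its source, though a silent reporter doesn't prove that Efnb2 is intact. Defects confined to reporter-positive cells would point to local deletion. Capillaries that match controls beside damaged collectors would mean no detectable spread in my ears at that time.

If I later add pan-lymphatic mutants to the training set, I mustn't label their capillary defects cell-autonomous just because Cre was active there. If my capillary-sparing deletion produces the same defect, the broader deletion leaves a local requirement possible but unestablished.

I will add the control littermates to the breeding request today and take the healthy class from their vessels, matching capillaries with capillaries and collectors with collectors. Mutant capillaries will get a label only after blind scoring.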